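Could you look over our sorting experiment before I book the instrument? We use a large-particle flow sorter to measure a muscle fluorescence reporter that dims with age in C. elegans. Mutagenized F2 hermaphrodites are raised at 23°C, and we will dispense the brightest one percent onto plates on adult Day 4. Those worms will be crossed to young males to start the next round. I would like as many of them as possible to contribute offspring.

Keep the males, since self-sperm will be nearly spent, and add an early FUdR pulse. Staying entirely drug-free seems safest, but can yield fewer progeny from aged mothers. Give 25 µM FUdR between hours 48 and 72 after bleaching, then wash onto seeded plates without it. Sort at hour 144, without azide, and mate with unmutagenized Day 1 males. The benefit is not widely confirmed, so mock-sort pulsed and untreated controls, plate each with and without males, and use their viable offspring counts to decide how many worms to collect.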